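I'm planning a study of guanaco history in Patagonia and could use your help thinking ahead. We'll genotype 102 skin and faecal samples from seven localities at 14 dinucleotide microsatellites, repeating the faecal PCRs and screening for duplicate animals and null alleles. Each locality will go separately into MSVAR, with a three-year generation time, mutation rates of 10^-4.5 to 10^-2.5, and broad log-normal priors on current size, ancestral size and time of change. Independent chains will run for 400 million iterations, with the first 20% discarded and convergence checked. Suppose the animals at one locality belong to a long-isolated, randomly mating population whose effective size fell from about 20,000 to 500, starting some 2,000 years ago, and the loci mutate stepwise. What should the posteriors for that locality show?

A fall from 20,000 to 500 is fortyfold, and 2,000 years is roughly 670 generations. That is long enough for drift to remove many rare alleles, but short enough to leave the wide, now gappy, spread of allele sizes inherited from the large population. Fourteen loci in roughly 15 animals should capture that pattern.

Could the priors dictate the direction instead? They would need to be narrow or favour one history, or the genotypes would need to be nearly uninformative. Your broad size priors allow growth, stability and decline, and this signal is strong. Isolation, random mating and stepwise mutation also match the model. The mutation prior does set the absolute scale, but largely cancels from the size ratio.

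The posteriors should therefore show a clear decline, with the current-to-ancestral ratio well below one. Expect current size in the hundreds, ancestral size in the tens of thousands and onset a few thousand years ago, with wide intervals, perhaps an order of magnitude or more, that should cover 500, 20,000 and 2,000 years.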